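If you studied muscle by X-ray scattering, you'd probably assume that wherever the fragile filament lattice survives, sturdy collagen must be fine too. But embed the tissue in Technovit 9100 resin, and you can get lattice peaks with no collagen peaks whatever. We don't know why. The general point is that one well-preserved feature cannot certify another.

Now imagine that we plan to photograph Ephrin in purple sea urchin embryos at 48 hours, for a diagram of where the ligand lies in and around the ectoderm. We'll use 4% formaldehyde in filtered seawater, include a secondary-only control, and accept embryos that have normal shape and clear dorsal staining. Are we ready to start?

Look at those acceptance criteria. They inspect the large features of a treated specimen, and we mean to trust it for the small ones. Yet treatment can dislodge fine material, leaving label only where things stay anchored. Our handsome ectoderm corresponds to the lattice peaks. What corresponds to the collagen? You couldn't deduce it, since these cases share only a pattern, so I'll tell you. The cells send cytonemes into the blastocoel, actin threads just 0.1 to 0.2 µm wide, and these hold most of the Ephrin signal. Our diagram would fall short by up to 15 µm.

So we aren't ready. Seawater formaldehyde loses cytonemes, as do ordinary buffered formaldehyde and methanol, and the embryos would still pass inspection. Twenty minutes in PEM fixative preserves them. Begin with 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM magnesium chloride, pH 6.8. Take off all the seawater you can and add at least 20 volumes. Those amounts are conventional starting values, so before spending antibody, stain a few embryos with phalloidin and look for long basal threads.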